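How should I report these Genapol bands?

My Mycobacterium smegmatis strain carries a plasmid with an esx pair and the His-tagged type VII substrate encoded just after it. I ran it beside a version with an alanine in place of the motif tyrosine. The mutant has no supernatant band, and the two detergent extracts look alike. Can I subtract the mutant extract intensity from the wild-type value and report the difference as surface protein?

Subtracting would give roughly zero even if the protein really is on the surface. A motif mutation can prevent release yet leave extractability intact, so that lane is not established background.

Instead, remove both esx genes from the wild-type plasmid, leaving the promoter, substrate ribosome-binding site and tagged gene untouched. This can eliminate both signals. Compare cells, supernatant, extract and extracted pellet, with lysis and surface markers. Because support is limited, trust the new control only if your protein remains clearly detectable in cells while disappearing from both supernatant and extract.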